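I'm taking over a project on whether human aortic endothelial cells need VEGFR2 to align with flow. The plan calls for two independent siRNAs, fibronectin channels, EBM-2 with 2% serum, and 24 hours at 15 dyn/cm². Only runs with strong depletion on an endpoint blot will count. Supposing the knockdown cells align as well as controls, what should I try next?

Poor silencing would be everyone's first guess, but the endpoint blots will exclude those runs.

More to the point, I'd have asked whether a part is necessary in just one environment. Requirements can change with the surroundings, and repeating a test in the same surroundings won't reveal that. Both my siRNAs share one basal medium, so their agreement could persuade me to drop a receptor that matters elsewhere.

HUVECs give me grounds for suspicion. They need VEGFR2 to align and elongate in M199, supplemented or not, yet manage without it in EBM-2 with 2% serum, where shear still phosphorylates it. Nobody knows why, and it isn't established for aortic cells.

So next I'll run control and knockdown cells in both bases, with one donor per comparison, 2% serum and 15 dyn/cm², switching media four hours before flow. I'll add Tie-2 knockdown, which works in either medium in HUVECs. Then I'll test the medium-by-knockdown interaction. If aortic cells behave similarly, the VEGFR2 defect should emerge in M199.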